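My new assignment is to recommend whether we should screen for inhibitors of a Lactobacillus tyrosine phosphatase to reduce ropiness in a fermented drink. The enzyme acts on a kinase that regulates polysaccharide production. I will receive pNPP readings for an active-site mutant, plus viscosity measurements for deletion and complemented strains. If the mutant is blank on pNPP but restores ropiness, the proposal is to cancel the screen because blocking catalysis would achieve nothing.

Cancellation would rest entirely on that mutant being unable to work on the kinase, and pNPP cannot tell me that. Php1 H64A is negative on pNPP and still strips phosphate from its own partner in vitro. If ours is similar, we could abandon a useful target because residual catalysis restored the viscosity.

So I need phosphorylated kinase incubated with our mutant, with wild type and with no enzyme, in conditions where wild type clearly works. I will request blots for phosphotyrosine and total kinase, take their ratio, and express it relative to the no-enzyme sample. I will also ask for two other active-site mutants as backups.

If our mutant stays near one and restores ropiness, I will recommend cancelling. If it removes phosphate, I will have the complementation repeated with a backup that leaves the kinase phosphorylated. Rescue by that backup means we cancel. If it fails despite being present and folded in cells, while wild type rescues, catalysis is probably needed and I will recommend the screen.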